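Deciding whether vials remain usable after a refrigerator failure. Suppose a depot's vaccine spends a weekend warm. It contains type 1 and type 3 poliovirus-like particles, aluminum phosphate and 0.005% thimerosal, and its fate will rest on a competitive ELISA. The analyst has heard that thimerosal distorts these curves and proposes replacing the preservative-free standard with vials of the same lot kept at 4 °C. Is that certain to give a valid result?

No, although it is the best place to start. This amount of thimerosal reduces peak optical density and changes the slope even in cold-stored vaccine, so the preservative-free standard might make spoiled vials look acceptable.

Locate the problem by assaying dilutions of antigen-free placebo and unstressed 100% and 50% preparations, with and without thimerosal. Loss of placebo signal identifies interference. Distortion seen solely with antigen calls for a search for sample damage.

For interference, dilute the cold vials beside the exposed ones. Fit the cold curve with a four-parameter logistic model, impose its plateaus and slope on the others, and calculate 100 × cold EC50/exposed EC50. Known preparations must return 80–120% of their expected values, with a relative standard deviation of 20% or less. Removing or equalizing thimerosal may help if they do not.

Even a pass leaves earlier deterioration of the cold vials hidden. Assessing that requires a preservative-free reference and an interference-free comparison. Use the ratio for the weekend's additional loss once recovery passes, and do not clear the stock on that ratio alone.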